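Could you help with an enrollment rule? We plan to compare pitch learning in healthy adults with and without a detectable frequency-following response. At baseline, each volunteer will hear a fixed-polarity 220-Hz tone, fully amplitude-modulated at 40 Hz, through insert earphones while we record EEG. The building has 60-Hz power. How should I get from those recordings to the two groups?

Test the 260-Hz upper sideband as well as the 220-Hz carrier. Healthy listeners occasionally pass only at that sideband, so carrier-only scoring would put them in the wrong group. The evidence is slim, but it comes from your tone. Skip the lower sideband, since 180 Hz is a mains harmonic.

Run the combined rule on separate, matched silent epochs, tightening it if passes exceed your intended false-positive rate. Discount peaks that survive clamping the earphone tube. Then assign anyone passing at either frequency to the detected group, noting which passed.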